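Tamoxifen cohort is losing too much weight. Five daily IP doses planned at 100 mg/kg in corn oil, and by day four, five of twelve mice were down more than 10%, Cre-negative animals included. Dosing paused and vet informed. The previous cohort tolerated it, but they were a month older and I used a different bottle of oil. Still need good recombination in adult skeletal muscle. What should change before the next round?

I'd wait until the mice match the previous cohort's age, use fresh oil, and drop to 50 to 75 mg/kg for five doses. Losses in Cre-negative animals point to the treatment, most likely tamoxifen toxicity in younger mice, followed by rancid or contaminated oil, then injection injury.

Make 10 to 20 mg/mL tamoxifen in newly opened, sterile oil, dissolve at 37°C away from light, and dose by each day's weight. Provide wet mash or diet gel from a few days beforehand, and agree on the revised regimen and stopping limits with your vet. Ask for a necropsy on any culled animals, since peritonitis would implicate contamination or technique.

Pilot three or four mice each on 50 mg/kg daily, 75 mg/kg on alternate days, and fresh oil alone. Weight loss with oil alone points to the vehicle or injections. Measure recombination in your target muscles two to three weeks later. Once recovered, your paused cohort can also show whether the doses already given were enough.

HSA-MerCreMer generally recombines myofibers well at modest doses, while Pax7 drivers need checking in sorted satellite cells. If deletion falls short, add a second course after recovery. If injections are the problem, switch to gavage. Tamoxifen chow is a poor fallback here because mice often eat less and lose weight on it.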